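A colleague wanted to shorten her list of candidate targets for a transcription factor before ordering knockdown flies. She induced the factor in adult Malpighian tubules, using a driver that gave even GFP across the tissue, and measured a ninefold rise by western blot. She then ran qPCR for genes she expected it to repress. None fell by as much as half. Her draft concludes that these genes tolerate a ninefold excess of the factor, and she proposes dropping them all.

Keep the candidates until you have stained the factor itself. Even GFP does not guarantee that another protein builds up everywhere, and blots average over cells. If only a fifth respond, completely silencing a gene in those cells lowers its bulk RNA by about 20%.

Stain induced and uninduced tubules under the original conditions, counterstain all nuclei, and score the fraction exceeding control intensity. If the whole population rises together, your ninefold figure stands. If a minority responds, compare target expression in positive and negative cells before discarding any gene.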